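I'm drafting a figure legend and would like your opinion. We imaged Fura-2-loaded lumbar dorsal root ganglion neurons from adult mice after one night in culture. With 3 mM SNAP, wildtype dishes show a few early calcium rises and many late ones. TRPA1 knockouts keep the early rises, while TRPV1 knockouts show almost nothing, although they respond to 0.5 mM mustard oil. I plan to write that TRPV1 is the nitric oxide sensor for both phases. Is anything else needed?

Block TRPV1 acutely in wildtype neurons before you write that. If the late rises survive an effective blocker, they do not need TRPV1 to conduct during the stimulus. Deletion can nearly abolish these TRPA1 responses, perhaps because ongoing TRPV1 activity maintains TRPA1 expression or function. Your mustard oil dose is strong enough to hide that deficit.

I would proceed in this order.

1. Give wildtype dishes vehicle, 1 µM BCTC or 100 µM AP-18, beginning three minutes before five minutes of SNAP.

2. Plot a histogram of fold changes and place the cutoff in the first valley beyond the background peak. Separate early from late onsets at about a minute, adjusting to your latencies. BCTC should remove the early group, which shows that it worked, and AP-18 should remove the late group.

3. Run a small batch of each knockout alongside, measuring response size as well as frequency. Late responders may be as rare as one in a hundred without TRPV1. That is about the double knockout background, so imaging more cells may add nothing useful.

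4. Compare the TRPV1 knockouts with the BCTC dishes. Loss of the late phase only after deletion points to impaired TRPA1.

5. Pretreat knockout and control cultures for ten minutes with 100 µM forskolin plus 50 µM m-3M3FBS, keeping untreated sister dishes. Stimulating PKA and PLC this way may bring back part of the late response.

6. Treat double knockouts identically. They should stay at background with SNAP and still respond to ATP.

If those predictions hold, write that TRPV1 carries the early phase and appears to support a late phase carried by TRPA1. Let your own controls decide, because the evidence for this dependence is narrow and labs report mixed findings. Restrict the claim to SNAP in unsensitized cultures, as lidocaine and hemin remain effective in many TRPV1 knockout neurons.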